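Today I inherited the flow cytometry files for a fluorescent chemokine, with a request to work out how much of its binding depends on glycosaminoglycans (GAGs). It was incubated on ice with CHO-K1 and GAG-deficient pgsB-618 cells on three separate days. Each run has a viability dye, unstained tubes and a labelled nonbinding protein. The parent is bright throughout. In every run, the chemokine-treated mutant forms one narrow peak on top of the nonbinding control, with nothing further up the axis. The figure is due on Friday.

The main job is to subtract the mutant's background-corrected signal from the parent's, and I can do that with these files as they stand.

That subtraction misleads when a mutant culture contains cells making heparan sulfate, which can take over even a low-passage stock within weeks. If a fraction f binds like the parent, the difference in means falls to (1 − f) times the real one. Equal binding, a second peak or a bulk readout would send me off to stain the cultures and subclone any mixed one. Here, though, I have individual cells measured during the assay itself. Any that bound like the parent would be bright, and there are none. So f is effectively zero, and subcloning would gain me nothing.

My steps are these.

1. I will gate on live single cells, using the same rules for both lines.

2. For each line and day, I will subtract the unstained median from the chemokine median, since the lines may differ in autofluorescence.

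3. I will subtract the corrected mutant value from the corrected parent value to estimate GAG-dependent binding. Dividing by the corrected parent value expresses it as a share of the total.

4. I will plot all three daily estimates beside representative histograms, including the nonbinding protein so that readers can see the assay background.

5. I will suggest the routine cross-check of adding heparin together with the chemokine, starting at 0.03–3 µg per 100,000 cells, with hyaluronan as the unsulfated comparator. Selective inhibition would support recognition of sulfated GAGs, although a lack of inhibition would not exclude it.

Friday's legend can say that detectable binding depends on GAG synthesis under these conditions. I will not assign it to one type of GAG, because this mutant lacks both heparan sulfate and chondroitin sulfate.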